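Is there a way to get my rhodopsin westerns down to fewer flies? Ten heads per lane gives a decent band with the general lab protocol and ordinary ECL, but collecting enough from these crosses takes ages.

Yes, one head or less per lane should be enough for normal Rh1 levels. If the general protocol includes boiling, change that first, because rhodopsin aggregates when heated and much of it never reaches the monomer band.

- Homogenise heads directly in SDS sample buffer with fresh DTT, about 10 µl per head. Add protease inhibitors, since there's no boil to inactivate proteases. Pooling two or three heads makes grinding easier.
- Leave at room temperature or 37°C for 20 to 30 minutes, then spin out the cuticle.
- Load the equivalent of a quarter, a half, one and two heads in narrow wells, beside your usual preparation. Expect the monomer at roughly 32 to 35 kDa.

If you already skip boiling, or your mutants have very little Rh1, use a high-sensitivity ECL substrate with more dilute secondary, and incubate the primary overnight at 4°C. The 4C5 monoclonal from DSHB is the usual choice.

You can also bank flies at −80°C as they reach the right age. Match their light exposure and food, since Rh1 production depends on dietary carotenoids.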